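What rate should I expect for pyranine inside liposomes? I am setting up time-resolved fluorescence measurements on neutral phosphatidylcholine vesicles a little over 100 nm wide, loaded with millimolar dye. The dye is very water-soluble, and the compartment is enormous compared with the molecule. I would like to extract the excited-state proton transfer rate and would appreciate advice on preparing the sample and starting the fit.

Most people would first try the bulk-water rate of 9 ns⁻¹, but about 5 ns⁻¹ is a better start. The size argument assumes evenly distributed dye. Inner-leaflet lipid greatly outnumbers trapped dye, and membrane interaction probably slows transfer.

Above all, gel-filter just before measuring, because outside dye swamps the slower signal. Work well below pH 7, excite near 400 nm and collect at 440–470 nm. Fit the initial decay with the instrument response, letting the effective rate float between 2 and 12 ns⁻¹. Handle the recombination tail separately.

Run free dye, unfiltered vesicles and filtered vesicles in identical buffer. Only the filtered sample should be clearly slower. If it looks like bulk water, check for leakage or poor separation.

The evidence for 5 ns⁻¹ is limited and binding is unproven, so check anisotropy, vary loading and salt, and remeasure for other lipids. If you add protein, use loaded protein-free vesicles as your baseline. For surface proton transfer, choose a lipid-tethered probe, since trapped dye can miss surface changes despite its slower rate.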